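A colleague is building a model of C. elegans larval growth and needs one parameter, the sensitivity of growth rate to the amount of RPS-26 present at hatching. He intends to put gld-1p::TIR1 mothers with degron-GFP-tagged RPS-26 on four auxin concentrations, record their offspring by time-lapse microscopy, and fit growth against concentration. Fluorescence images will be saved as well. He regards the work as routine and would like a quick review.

A hurried fit could put the sensitivity at zero when RPS-26 had never been varied. A gld-1p line gives hatchlings with normal levels even from mothers raised on 1 mM auxin, so his four doses could amount to four controls. Other insertions may behave differently, as the finding concerns just one line.

He should use sun-1p::TIR1, which does reduce hatchling RPS-26 and slow early growth. Well-fed mothers should develop at 25°C without auxin, then receive it for 24 hours from L4. A dose of 250 µM IAA should remove roughly a tenth of the hatchling signal, and he can titrate around that. Embryos should hatch off auxin, and the zero dose must use the same strain, because the tag slightly reduces size.

The predictor in his fit should be measured GFP per pixel at hatching. The response should be growth between about 2.5 and 6 hours, from frames 10 minutes apart, before recovery hides the difference.

I recommend changing the driver and fitting the parameter only after the fluorescence confirms depletion.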